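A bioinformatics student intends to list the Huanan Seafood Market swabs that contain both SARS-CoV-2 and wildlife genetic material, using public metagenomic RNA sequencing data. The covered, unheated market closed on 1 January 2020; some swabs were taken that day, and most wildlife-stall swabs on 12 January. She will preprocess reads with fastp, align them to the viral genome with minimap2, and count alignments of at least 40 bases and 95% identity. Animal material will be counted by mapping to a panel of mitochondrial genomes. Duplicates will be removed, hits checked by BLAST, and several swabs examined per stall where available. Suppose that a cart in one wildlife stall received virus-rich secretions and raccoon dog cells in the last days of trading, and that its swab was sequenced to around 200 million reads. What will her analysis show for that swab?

The swab should contain reads from both SARS-CoV-2 and raccoon dog mitochondria. What could undo this is RNA decay during the roughly two weeks before sampling. However, a covered, unheated market in January is cold and sheltered from sun and rain, which slows degradation. Sequencing also needs only short fragments, so the virus need not remain infectious. Even if viral RNA fell to an illustrative one read in ten million, this depth would yield about 20 reads. Decay should therefore lower the count without erasing a rich deposit. She should list the swab as containing both, probably with far fewer viral than raccoon dog reads.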